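When a model holds an uncertain quantity fixed, any error in it reappears in whatever is allowed to vary.

NMR analyses of binding usually make a protein's signal decay equally fast whether it is free or bound. When the bound signal really decays much faster, the fit compensates by reporting less complex, and binding looks too weak.

Brain perfusion MRI tracks magnetically labelled blood water, usually assuming that cerebrospinal fluid gives no signal. Some label does reach the fluid, and the fit credits it to neighbouring grey matter, inflating blood flow. In both cases, a false constraint yields a believable answer.

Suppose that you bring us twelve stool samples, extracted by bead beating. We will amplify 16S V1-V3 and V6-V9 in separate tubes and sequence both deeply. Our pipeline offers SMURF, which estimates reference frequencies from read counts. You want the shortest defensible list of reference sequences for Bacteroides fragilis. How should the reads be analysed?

Combining the regions would force independent measurements to share one set of proportions. Where they disagree, a fit adjusts something else. Here the constraint, like the equal decay rates or the silent fluid, is that each reference contributes equally to every region it amplifies. The adjustable part is which references are present. If PCR favours your species in V1-V3, the surplus can be assigned to references predicted to amplify only there. Sequencing errors recruit near-identical ones too.

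Joint reconstruction can therefore lengthen a list, as intersecting lists never could. It helps on average, but limited evidence suggests that roughly two species in five are better resolved by one region.

Ask us to reconstruct the whole community from each region alone and jointly, with identical settings. In each run, gather every B. fragilis group, split its frequency equally among its members, and normalise within the species to get proportions p. Calculate ambiguity, the effective number of candidates, as exp(−Σ p ln p). Report all three values, provisionally take the least ambiguous list, and check it against both regions' reads.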